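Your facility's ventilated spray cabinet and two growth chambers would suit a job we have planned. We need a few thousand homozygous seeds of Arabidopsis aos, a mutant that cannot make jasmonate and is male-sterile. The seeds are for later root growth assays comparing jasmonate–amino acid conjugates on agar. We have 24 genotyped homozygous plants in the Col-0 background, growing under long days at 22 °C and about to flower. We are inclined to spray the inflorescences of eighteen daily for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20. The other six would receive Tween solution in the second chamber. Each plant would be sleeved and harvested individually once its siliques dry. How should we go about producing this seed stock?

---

Your plants lack allene oxide synthase but can still perceive jasmonate, so sprayed methyl jasmonate can restore filament elongation, pollen maturation and anther opening. The rescue is temporary, however. Buds respond during a short window before they open, and each inflorescence keeps producing new ones. A single spray would miss most of them, whereas daily spraying at 440 µM catches each group as it arrives. Flowers developing after you stop will be sterile again, but fertilized siliques will continue filling. Even at a modest fifteen siliques per plant and twenty seeds per silique, eighteen plants would give you 5,400 seeds.

Methyl jasmonate also keeps evaporating after application, and the vapour could partly rescue neighbouring controls. With a ventilated cabinet and your six Tween plants in a second chamber, there is little opportunity for that. Those six also help with the question of stray pollen, since a male-sterile flower remains receptive and wild-type pollen would give heterozygous seed. All your parents are homozygous, so crosses among them still yield aos homozygotes. Arabidopsis pollen travels poorly through air, the sleeves limit contact, and empty control siliques would indicate that unintended fertilization is negligible.

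That leaves the possibility of jasmonate carrying over into your root assays. Some may reach the developing seeds, but the parent tissues metabolize it, surface residue evaporates, and the plants go on ripening and drying after the last spray. Any trace left in a seed weighing about twenty micrograms then faces routine surface sterilization and dilution into the growing seedling and agar. The seedlings cannot amplify it by making their own, and the same stock will supply every treatment, so it is very unlikely to distort your comparison of conjugates.

I am confident you can go ahead as planned. Spray the eighteen daily for two weeks, keep the six controls in the second chamber, and harvest each sleeved plant once its siliques are dry.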